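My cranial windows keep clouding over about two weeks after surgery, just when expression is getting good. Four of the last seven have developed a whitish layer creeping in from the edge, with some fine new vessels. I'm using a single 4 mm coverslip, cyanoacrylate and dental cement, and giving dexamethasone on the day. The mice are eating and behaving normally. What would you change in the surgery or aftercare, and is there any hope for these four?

That sounds like dural regrowth, or bone if it's opaque and hard-edged. Switch to a plug that fills the gap under the glass: bond one or two 3 mm coverslips to a 5 mm one with UV optical adhesive, and seat it in a snug 3 mm craniotomy, lightly touching the dura.

Inflammation also drives regrowth, so drill intermittently with cool saline, stop all bleeding before sealing and keep cyanoacrylate off the dura. Keep the dexamethasone and ask your vet about three days of carprofen afterwards.

Image any clear centres now, because vascularised tissue seldom clears. If it's still advancing after a week, you can replace the glass and peel off the regrowth, protocol permitting, with mixed odds. Pus or swelling suggests infection and needs the vet promptly.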